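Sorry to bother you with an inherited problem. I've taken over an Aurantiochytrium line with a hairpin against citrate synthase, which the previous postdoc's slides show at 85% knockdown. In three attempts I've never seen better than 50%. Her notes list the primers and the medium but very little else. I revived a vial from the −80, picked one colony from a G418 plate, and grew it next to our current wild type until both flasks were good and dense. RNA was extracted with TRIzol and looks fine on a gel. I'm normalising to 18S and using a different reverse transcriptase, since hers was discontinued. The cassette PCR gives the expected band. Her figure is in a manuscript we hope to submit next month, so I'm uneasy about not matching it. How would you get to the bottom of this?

My first bet is harvest stage, followed by the colony you picked. I would consider the causes in this order:

1. The cultures were too old. In the closely related Schizochytrium, knockdown tends to fade with culture age even with a steady promoter, possibly because there is no RNA-dependent RNA polymerase to amplify silencing. Your line may do the same. In dense cultures, hairpin expression may also fall, and so may citrate synthase expression in the control, narrowing the gap. Harvest both in exponential growth at matched OD, since the knockdown may grow more slowly.

2. Your colony silences weakly. Reducing citrate synthase probably slows growth, favouring cells that escape, and neither G418 resistance nor a PCR band proves the hairpin is expressed. Test six to eight colonies from the earliest vial, including small ones.

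3. The baseline differs. Your wild type may not be her parent strain, and 18S is so abundant that it tracks mRNA poorly across growth stages. Revive her parent and add two validated references, such as actin and EF1α.

4. The reverse transcription differs. Priming probably matters more than the enzyme, and 18S needs random primers. Use DNase, include no-RT controls and check primer efficiency. Make sure the amplicon lies outside the hairpin fragment, or you may be measuring the construct too.

The quickest start is to rerun your existing RNA with those controls and references. Meanwhile, grow your current clone, the new colonies and the parent, sampling each in exponential phase and at your usual density. Strong knockdown only in early samples points to timing, while differences between colonies point to a mixed stock. Confirm the result with three independent cultures, and try another enzyme only if the gap remains.

Email her now about harvest time and normalisation, and look for her raw runs on the cycler's computer. Tell your PI this week, too. The gap is only about 1.7 cycles, so a difference in method is plausible. If you recover 85%, state the growth stage in the manuscript, and also give the knockdown at the culture age when the phenotype was measured. If not, report what you can reproduce and check that the phenotype and conclusions still hold.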